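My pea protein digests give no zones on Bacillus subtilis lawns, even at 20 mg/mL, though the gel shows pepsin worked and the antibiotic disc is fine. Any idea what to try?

Try a broth microdilution first, since peptides often diffuse poorly or bind to agar. Test twofold dilutions from 20 mg/mL of neutralised, filtered digest in Mueller-Hinton broth at 5 × 10⁵ CFU/mL, with a pepsin blank and nisin as a peptide control. Follow OD600, since delayed growth counts too.

- If broth shows inhibition, the plate was the problem. Use wells in thin, low-nutrient agarose if you need zones.
- If neither works, active peptides may be scarce or overdigested. Sample from 15 minutes to four hours and test concentrated 3 kDa permeates alongside the whole digest.
- If the digest precipitates on neutralising, activity may be in the pellet, so test an acid extract against a matched blank.
- If you stopped the pepsin by heating, compare an unheated portion stopped at pH 8.0 with NaOH. Heat can weaken lactoferrin digests, though pea may differ.

If all are negative, switch to papain or Alcalase, as good digestion doesn't guarantee antibacterial peptides.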